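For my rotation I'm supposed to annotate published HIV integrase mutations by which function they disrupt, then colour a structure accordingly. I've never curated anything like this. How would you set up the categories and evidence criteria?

I'd build a spreadsheet with one row per mutation, assay and paper, then derive a separate residue summary for colouring. Many integrase mutations disrupt several functions, so allow multiple labels.

Record the viral phenotype separately from the mechanism. Class I mutants are specifically blocked at integration, while class II mutants have broader defects, typically in particle maturation and reverse transcription. For mechanism, I'd use these categories:

- Catalysis covers 3' processing and strand transfer.
- DNA binding covers viral and target DNA.
- RNA binding covers interaction with the viral genome.
- Multimerisation includes both lost and aberrant assembly.
- Host factor binding covers LEDGF, INI1/SMARCB1 and other named partners, each scored separately.
- Folding or stability captures general damage to the protein.

Keep drug resistance in its own column. For each row, also record the substitution, strain, construct, result relative to wild type, PMID and figure. Score functions as severely impaired, reduced, retained or untested. Below 10%, 10 to 50% and above 50% of wild type are reasonable working cutoffs.

Grade the evidence separately from the size of the effect:

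- Strong evidence means a direct assay, a control showing the protein is otherwise intact, and confirmation by another method or lab.
- Moderate evidence means one direct, controlled assay.
- Weak evidence means inference from structure or infectivity alone.

Keep conflicting results visible, and don't assign a double mutant's phenotype to either residue alone.

Start with Alan Engelman's reviews to find the primary papers. Pilot about ten mutants, including D64N and D116N for catalysis and R269A/K273A for both RNA and INI1 binding, and have your supervisor check those before you scale up. RNA and INI1 need overlapping residues in the C-terminal domain, so only call a mutant there RNA-selective if INI1 binding was tested and retained.

For the figure, use an HIV-1 intasome such as PDB 5U1C in ChimeraX, checking numbering, engineered mutations and missing residues first. Colour only strong and moderate assignments, with one colour per function, another for multiple functions and grey for untested. Generate the colouring commands from the spreadsheet so revisions take seconds.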